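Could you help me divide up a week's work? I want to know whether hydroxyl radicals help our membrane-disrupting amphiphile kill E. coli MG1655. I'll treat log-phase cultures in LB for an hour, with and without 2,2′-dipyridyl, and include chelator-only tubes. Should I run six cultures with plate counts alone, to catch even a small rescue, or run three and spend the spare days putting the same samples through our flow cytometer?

Your argument depends on an additive doing its usual job in cells that something else is already injuring. Two treatments together can do what neither does separately, and survival records only their net effect. More replicates sharpen that number without revealing what went into it.

Here, any harm from chelating iron in membrane-damaged cells would count against the rescue, and you might dismiss radicals wrongly. Dipyridyl that is harmless by itself can actually raise the radical signal, DNA breakage and killing caused by a membrane-active compound. The evidence comes from one compound in one strain, and other labs find protection with others, so you need to check yours.

Take the three cultures and the cytometer. Give solvent and amphiphile each 0, 250 and 500 µM dipyridyl. In every condition, count colonies and measure the radical probe hydroxyphenyl fluorescein (HPF), with no-dye controls. Calculate killing against the solvent tube at the same chelator dose. If signal and killing both fall, radicals may contribute. If the signal reaches baseline and killing persists, they probably aren't required. If the signal stays up, a failure to rescue is inconclusive.

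Whatever you find, also compare killing and HPF with and without oxygen, leaving out the chelator. Use anaerobic starters and purged medium, and confirm that an obligate aerobe can't grow.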